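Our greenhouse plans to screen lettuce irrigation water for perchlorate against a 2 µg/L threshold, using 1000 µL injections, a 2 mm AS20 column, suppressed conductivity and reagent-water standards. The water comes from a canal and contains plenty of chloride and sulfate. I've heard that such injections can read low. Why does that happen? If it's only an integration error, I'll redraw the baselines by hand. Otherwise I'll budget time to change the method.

The sample matrix causes the loss in drinking water, where perchlorate elutes on the tail of the major anions. How it does so is unresolved. Poor integration and column overload are both possibilities, but neither has been demonstrated, so new baselines may gain you nothing.

In drinking water, the shortfall can reach 30–50% near 1 µg/L at your volume. Its size varies among labs and isn't established for canal water, so test it directly. Inject your water, the same water plus 2 µg/L, and a 2 µg/L reagent-water standard, three times each. Subtract the unspiked response from the spiked response and divide by the standard's response. Between 85% and 115%, change nothing.

Below 85%, first try 500 µL, where quantification starts around 1.5 µg/L. If that fails, try a barium/silver/hydrogen cartridge, putting a blank, a standard and spiked water through it too. Measure recovery after each change.

Skip the hand integration, and budget for the spike test and a smaller loop.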